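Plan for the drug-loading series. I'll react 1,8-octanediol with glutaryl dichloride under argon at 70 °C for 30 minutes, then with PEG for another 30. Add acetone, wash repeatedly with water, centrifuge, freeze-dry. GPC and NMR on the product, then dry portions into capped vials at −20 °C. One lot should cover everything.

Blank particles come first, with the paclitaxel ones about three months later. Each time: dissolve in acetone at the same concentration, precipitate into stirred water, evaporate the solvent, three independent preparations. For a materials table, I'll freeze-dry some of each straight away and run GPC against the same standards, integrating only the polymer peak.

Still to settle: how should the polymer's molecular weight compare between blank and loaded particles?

Let's follow one chain and ask when its esters could break. Its harshest moment comes during synthesis, with heat and HCl. Washing then removes the acid and quenches leftover acid chloride, all before we take our first GPC.

Next it waits three months. Could it hydrolyze, leaving shorter chains for the loaded particles? Roughly one cut per ten chains would lower the number-average molecular weight by 10%, so little damage is needed. But our chain is a fairly hydrophobic polyester, washed, dried and capped at −20 °C, where hydrolysis is extremely slow. Even with PEG holding traces of water, we should fall well short of that. Separate portions, warmed before opening, also avoid condensation.

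Then it meets acetone and water for a few hours before freeze-drying. That exposure is mild and the same for both sets, and paclitaxel neither cleaves nor couples to the chain under these conditions. In GPC the particles dissolve, and the drug, at about 854 Da, elutes separately from the polymer peak we integrate.

So we should expect the same molecular weight and dispersity for blank and loaded particles, matching the starting lot within GPC repeatability, roughly 5–10%. One lot should cover the series.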